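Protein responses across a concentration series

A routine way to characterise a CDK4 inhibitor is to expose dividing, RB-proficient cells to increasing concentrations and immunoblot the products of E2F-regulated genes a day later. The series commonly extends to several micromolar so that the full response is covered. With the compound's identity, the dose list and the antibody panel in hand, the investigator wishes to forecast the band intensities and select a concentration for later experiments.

A quick forecast makes the highest dose the emptiest lane, and so may overstate suppression there. Arrested cells do not all contain the same proteins. Those held in G1 lose cyclin B1 and FOXM1, while those held in G2/M have plenty. Once a compound begins to inhibit CDK2 or CDK1, bands can strengthen although the culture remains arrested.

A sound forecast therefore begins with inhibition constants for the entire CDK family, taken from a single assay platform where possible. For an ATP-competitive compound, convert each with IC50 = Ki × (1 + [ATP]/Km), in which Km is the kinase's Michaelis constant for ATP. Set these values beside the planned doses. The comparison is approximate, since intracellular ATP and serum binding both weaken apparent potency, but micromolar dosing can overrun even several-hundred-fold selectivity.

The decisive step is choosing the shape. Where the series plausibly reaches CDK2 or CDK1, as a few micromolar atirmociclib does, forecast a fall, a minimum and an incomplete recovery. Several top-dose bands should exceed their mid-dose neighbours while generally remaining weaker than vehicle. Other proteins may stay suppressed, and a series confined to the selective range should simply decline. Locate each minimum and measure each recovery with replicated twofold dilutions, using no fit that forbids an upturn.

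Interpretation requires DNA content, RB phosphorylation and growth at the same concentrations. Dephosphorylated RB and an enlarged G1 population support the intended mechanism. Marker recovery with an expanding G2/M population and persistent growth inhibition points toward further targets. Recovery of growth itself points toward escape or declining exposure.

Complete the design with a more selective comparator and an RB-deficient line. Concentrations that substantially affect cells lacking RB are unsuitable for isolating CDK4 function, so select a lower one. Repeat these checks when the cell line or treatment time changes, because the turning point may move, the link to other CDKs is correlative, and the responsible kinase remains unidentified.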